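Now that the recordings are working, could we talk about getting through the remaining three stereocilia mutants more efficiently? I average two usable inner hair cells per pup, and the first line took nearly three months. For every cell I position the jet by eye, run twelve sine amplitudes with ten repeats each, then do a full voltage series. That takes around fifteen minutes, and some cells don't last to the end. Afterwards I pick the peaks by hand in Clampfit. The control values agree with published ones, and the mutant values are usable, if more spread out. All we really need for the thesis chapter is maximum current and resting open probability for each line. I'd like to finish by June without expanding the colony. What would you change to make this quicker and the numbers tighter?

I'd cut the protocol to a saturating sine at one holding potential. That gives you both numbers in two or three minutes, so the twelve amplitudes and voltage series can go.

Keep your current holding potential, frequency and solutions so the first line stays comparable. Around -80 mV and 50 Hz is typical. Run three amplitudes near the saturating drive, with about five repeats each, and accept the cell if the top two agree within 5%. Repeat the first to check for damage. Run the full amplitude series on the first two or three cells of each line, since their bundles may need different drives, and add a voltage series only if something looks odd.

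If a line has extra or thickened rows that move poorly, its plateau may be falsely low, and driving harder can split the bundle. In those pilot cells, try a small step toward the tallest row between two identical bursts. If the step enlarges the second response, keep it for that line and its controls, measuring resting current beforehand.

To tighten the numbers, mark the jet position on the monitor and keep tip size, height and angle constant. Null any steady flow before each cell by watching debris near the tip, because it shifts resting open probability. Stick to one cochlear region and a one- or two-day age window, with fixed limits for leak and series resistance. Some mutant scatter will be real.

Replace hand picking with a pyABF script that averages cycles and measures fixed windows. Maximum current is the difference between the fully open and closed levels, and resting open probability is the difference between baseline and closed, divided by that maximum. Try it first on your existing files, using only the sweeps you'd keep. If it matches your results, you've validated the shortcut without using a pup.

Shorter recordings may get you three or four cells per pup, especially if you use both cochleae and pull pipettes beforehand. Plan on roughly eight to ten cells from four or five pups per genotype, adjusting for the first line's variance and treating the animal as the unit. Record whichever line has pups of the right age, with littermate controls, and stagger your existing matings now, since litter timing may become the bottleneck before June.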